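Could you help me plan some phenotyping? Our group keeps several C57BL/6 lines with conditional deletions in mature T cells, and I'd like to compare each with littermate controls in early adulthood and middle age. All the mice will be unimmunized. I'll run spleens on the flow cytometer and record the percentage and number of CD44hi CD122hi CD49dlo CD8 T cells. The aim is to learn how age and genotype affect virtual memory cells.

Add anti-Ly49 clone 14B11 in a separate channel. Your gate includes Ly49+ cells that respond to age and genotype differently from the others, so pooling them can mask an effect or assign it to the wrong cells. Experience varies among labs, so begin with a few mice per group. Measure each animal's Ly49+ share, f, and run every comparison on both the total and total × (1 − f). Where the answers agree, your current gate will serve. Where they differ materially, split it in all groups and report each fraction along with the total.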